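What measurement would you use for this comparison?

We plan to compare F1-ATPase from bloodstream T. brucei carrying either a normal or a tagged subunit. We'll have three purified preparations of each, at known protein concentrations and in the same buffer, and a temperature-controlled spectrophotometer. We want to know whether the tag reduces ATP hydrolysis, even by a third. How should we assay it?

Looking for a partial defect calls for care whenever the signal can level off before the activity does. Living bloodstream cells have so much spare ATPase that growth and membrane potential conceal big losses. There, one restricts the enzyme's ATP supply with carboxyatractyloside to bring them out.

Your enzyme is purified, however. There is no cellular demand for a fraction of it to satisfy, and every active molecule adds to the rate. A third less activity means a third less product per minute.

Use the ordinary pyruvate kinase and lactate dehydrogenase coupled assay, with the coupling enzymes in their usual excess. Follow NADH absorbance at 340 nm, subtract the blank, and compare initial rates per milligram across your preparations. No inhibitor challenge is needed.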